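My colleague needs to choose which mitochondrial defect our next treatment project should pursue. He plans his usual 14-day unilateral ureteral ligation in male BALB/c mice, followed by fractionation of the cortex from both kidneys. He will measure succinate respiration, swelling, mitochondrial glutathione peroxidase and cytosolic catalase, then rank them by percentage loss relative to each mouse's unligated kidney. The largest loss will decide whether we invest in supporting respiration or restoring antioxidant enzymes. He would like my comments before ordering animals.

Each number in this ranking will come from two kidneys that have both responded to the ligation. Their difference is (obstructed − sham) − (contralateral − sham). Because the second term varies in size and direction among his assays, it can reorder the list.

Respiration will look less affected than it is. Mitochondria isolated from the contralateral cortex lose about half their ADP-stimulated respiration on succinate, so he would be measuring loss from an already lowered baseline.

The antioxidant enzymes have the opposite problem. Both activities rise only in the contralateral kidney, creating or inflating an apparent deficit on the obstructed side. We could spend the project trying to restore an enzyme that had hardly fallen.

I recommend these changes:

1. Order mice for sham surgery too, collect them on day 14, and sample matching sides if possible.

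2. Run every assay on sham, contralateral and obstructed kidneys. Use succinate plus rotenone for respiration. A normal result on pyruvate plus malate, or a normal protein yield, would not validate the contralateral preparation, since both look normal despite its defects.

3. Keep swelling data as absolute absorbance at 520 nm, with equal protein concentrations and a reading before calcium. Both sides may start low, although the evidence for that is limited. He can check against sham only if he leaves the starting values unnormalized.

4. Calculate percentage loss as 100 × (sham − obstructed) / sham, using group means, and report its uncertainty.

5. Report contralateral minus sham separately. Accept the unligated kidney as a reference in later work only for endpoints where the confidence interval excludes a meaningful change at this time point.

The respiratory findings concern isolated mitochondria, so any claim about function in intact tissue will need its own sham comparison. We should choose the project only after ranking the losses against sham.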